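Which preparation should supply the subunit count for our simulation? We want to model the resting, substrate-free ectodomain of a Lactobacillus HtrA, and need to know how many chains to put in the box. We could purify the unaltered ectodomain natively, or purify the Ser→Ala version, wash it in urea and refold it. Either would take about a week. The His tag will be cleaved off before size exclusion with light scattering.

Best answer: People will warn you about tag-driven association, but your tag will be gone before you measure anything. The real difference is that one route examines the molecule you intend to model, while the other examines an edited copy that has been cleaned. Cleaning removes what a protein has picked up. It cannot undo the edit, whose consequences may extend well beyond the function it was meant to abolish.

Your edit is the catalytic alanine, and your cleaning is the urea wash. An HtrA that is monomeric as wild type can purify predominantly as a hexamer with that substitution. The evidence comes from one enzyme and the explanation is open: retained host peptides may contribute, but even the mutant's monomer differs from wild type as far away as the PDZ domain. If your refolded sample came out large, you couldn't tell whether the mutation was responsible, and might spend your computing allocation on six chains where one belongs.

Take the first route, because only the wild type can establish its own resting state. Don't assume it will destroy itself, since the Gram-positive ectodomains tested can be purified without inactivation. Use nickel affinity and size exclusion, saving all peaks. Verify full length on a gel, and test an aliquot against β-casein at 10 µM each and 37°C. Measure the mass at loads of 10, 50 and 200 µM to reveal any self-association. If it is a monomer throughout, as is plausible for this group, simulate one chain, even if your modelling template is a trimer.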